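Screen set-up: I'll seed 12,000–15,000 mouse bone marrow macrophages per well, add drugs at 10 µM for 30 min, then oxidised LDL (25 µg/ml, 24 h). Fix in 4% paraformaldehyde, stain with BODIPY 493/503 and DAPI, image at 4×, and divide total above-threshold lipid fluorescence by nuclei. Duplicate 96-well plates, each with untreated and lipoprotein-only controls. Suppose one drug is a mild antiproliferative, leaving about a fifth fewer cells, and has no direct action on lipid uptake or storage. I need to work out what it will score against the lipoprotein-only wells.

A false hit with normal controls would have to arise from the lower cell number, which neither control reproduces.

Fewer cells could each receive more lipoprotein, but only if supply were limiting. Assuming 100 µl, each well holds 2.5 µg of oxidised LDL, comparable to the total protein of its cells, and uptake should consume only a small fraction. Crowding could also merge nuclei at 4×, inflating control values. However, this seeding gives roughly 400 to 470 cells per square millimetre, or nearly 50 µm between centres, so a fifth fewer cells should barely alter counting accuracy or access to the medium.

Reduced division could leave lipid shared among fewer daughter cells. Even if total uptake per well stayed identical, the score would rise only to 1.25 times control. Because fewer cells also take up less in total, a rough estimate is an increase of 10% or less.

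The drug should therefore score close to the lipoprotein-only wells, at roughly 1.0 to 1.1 times their value. Total fluorescence and nuclear count will fall largely together, so it should not appear as a lipid-lowering hit.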